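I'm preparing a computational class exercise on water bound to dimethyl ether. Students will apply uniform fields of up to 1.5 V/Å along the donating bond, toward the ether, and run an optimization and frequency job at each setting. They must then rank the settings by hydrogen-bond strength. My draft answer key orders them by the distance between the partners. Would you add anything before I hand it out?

Rebuild the key around binding energy, because similar distances can conceal quite different strengths. Have students optimize each molecule alone at every setting, with its dipole along the field. They should add those two energies and subtract the complex's energy at the matching field. The largest result ranks first.

Ask for the donor O–H red shift as a second column. It generally supports the ranking above roughly 0.5 V/Å, but can falsely signal strengthening near that value. This boundary is approximate and may differ for ethers, so have the class compare both columns.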